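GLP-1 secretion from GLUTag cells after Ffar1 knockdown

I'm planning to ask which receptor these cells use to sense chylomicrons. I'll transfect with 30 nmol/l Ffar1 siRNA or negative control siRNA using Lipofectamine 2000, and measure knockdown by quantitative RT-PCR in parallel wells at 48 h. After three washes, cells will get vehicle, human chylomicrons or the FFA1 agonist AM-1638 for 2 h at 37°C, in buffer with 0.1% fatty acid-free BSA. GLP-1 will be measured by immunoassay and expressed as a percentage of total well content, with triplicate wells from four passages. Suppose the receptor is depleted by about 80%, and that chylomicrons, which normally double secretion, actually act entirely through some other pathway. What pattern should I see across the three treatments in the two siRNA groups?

Ffar1 siRNA lowers the amount of FFA1 receptor, so it should weaken responses that depend on that receptor while leaving other routes to GLP-1 release available. AM-1638 activates FFA1 directly and therefore shows whether the depletion has a functional effect. Chylomicrons, under your assumption, bypass the receptor entirely.

Could transfection weaken secretion generally and make chylomicrons look FFA1-dependent? Both groups receive the same Lipofectamine and siRNA concentration, so they share the stress of delivery. Washing removes previously released hormone, and expressing secretion as a percentage of total content largely corrects for differences in cell number or GLP-1 stores. A false loss would require this particular siRNA to disrupt the secretory machinery or the other sensing pathway. That is possible in principle, but 30 nmol/l is an ordinary dose and nothing here gives a reason to expect it.

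With vehicle, you should see similar basal secretion in the two groups. The washes and fatty acid-free BSA leave little ligand to activate FFA1, so losing the receptor should make little difference at rest.

With chylomicrons, secretion should roughly double in both groups. For example, if basal release were 4% of total content, it would rise to about 8% with either siRNA.

With AM-1638, control cells should show clear stimulation and Ffar1-depleted cells a smaller response. Some response will probably remain, and the reduction need not be 80%, because a strong agonist can produce a disproportionate signal through the remaining receptors.

Compare these responses using the four passages as your independent replicates. A blunted AM-1638 response alongside a preserved chylomicron response would show that the knockdown impaired FFA1 signalling while the cells remained able to secrete, supporting chylomicron sensing through another pathway.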